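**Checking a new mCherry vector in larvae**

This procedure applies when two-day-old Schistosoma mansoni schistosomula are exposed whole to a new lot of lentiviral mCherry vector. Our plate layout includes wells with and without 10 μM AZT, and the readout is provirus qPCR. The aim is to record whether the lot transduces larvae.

1. Compare active, DNase-treated vector with a matched dose heated at 65°C for two hours. Heating should abolish the signal, and this control requires no drug delivery.
2. Confirm vector–genome junctions by sequencing, because particles can also deliver unintegrated DNA. Pass lots that meet both tests.
3. Expect similar readings with and without AZT, since antiretrovirals can leave genuine signal undiminished in these larvae. Even nevirapine, which needs no activation, is unreliable.
4. Record drug effects as exploratory. Evidence is limited, and your paired wells may reveal modest inhibition.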